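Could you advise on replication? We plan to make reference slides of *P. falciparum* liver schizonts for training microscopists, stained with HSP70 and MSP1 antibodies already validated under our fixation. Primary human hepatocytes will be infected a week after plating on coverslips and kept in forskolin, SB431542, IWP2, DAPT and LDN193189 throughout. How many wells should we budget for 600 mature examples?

Staining failure would be most people's concern, but your antibodies are validated for the job.

Your calculation does, however, rest on a blend selected for something other than what you will count. A host's good condition is no measure of parasite yield, and the benefits of separate ingredients cannot simply be summed. Here the blend preserves hepatocyte differentiation, yet probably gives fewer, smaller schizonts than plain B27 medium. A budget that assumes it helps would leave you short of slides.

The cocktail performs poorly despite containing three individually useful compounds, and the reason is unresolved. So select one additive by its effect on the parasite before fixing well numbers. For large, MSP1-positive forms, use 0.5 µM IWP2 in serum-free Williams' E plus B27. Refresh it daily from the day after plating, including after inoculation. It won't reliably raise counts, so run a pilot, count acceptable schizonts per well on days five and seven, and divide 600 by the yield on your chosen day.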